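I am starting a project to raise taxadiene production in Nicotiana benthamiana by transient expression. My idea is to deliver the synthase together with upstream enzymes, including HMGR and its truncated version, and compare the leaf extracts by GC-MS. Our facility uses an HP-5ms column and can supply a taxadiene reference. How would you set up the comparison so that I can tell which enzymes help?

Most people would integrate m/z 272 and 122 with and without each booster. Here that can show a severalfold gain when taxadiene has not changed. HMGR, and especially its truncated version, raises a compound from the plant itself that shares 272, 257, 122 and 107 and comes off your column roughly 0.1 minute earlier. Because the treatment creates that signal, empty-vector controls and internal standards will miss it.

Give each booster four groups: empty vector, synthase alone, booster alone, and both together. The booster-only group matters most, since a peak there cannot be the synthase's product.

Collect full scans over m/z 30–300. Overlay 272 and 122 with the plant compound's distinguishing ions, 218, 203, 175 and 147, and compare the spectrum at the peak's front with your reference and the booster-only extract.

If both compounds are there, mix synthase-only and booster-only extracts and adjust the oven program or column until they resolve. Credit an enzyme only when the separated peak grows, matches taxadiene's full spectrum and requires the synthase. Report inseparable peaks as inconclusive.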